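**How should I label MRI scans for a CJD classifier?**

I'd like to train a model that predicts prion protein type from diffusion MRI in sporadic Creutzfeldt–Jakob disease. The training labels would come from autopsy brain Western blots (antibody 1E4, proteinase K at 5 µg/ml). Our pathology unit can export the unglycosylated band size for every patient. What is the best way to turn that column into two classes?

**Best answer:** Ordinarily you would code 21 kDa as type 1 and 19 kDa as type 2, but that mislabels blots like yours. After such gentle digestion, 1E4 shows a smaller, roughly 19 kDa band in type 1 brain. Protease-sensitive abnormal protein can yield it too.

Skip that column. Ask pathology to redigest above 25 µg/ml (say 50 µg/ml, one hour, 37 °C) with type 1, type 2 and non-CJD controls. Leave blank samples unlabeled, since they may still be prion disease. Once the controls pass, train on the dominant unglycosylated band from those repeats.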